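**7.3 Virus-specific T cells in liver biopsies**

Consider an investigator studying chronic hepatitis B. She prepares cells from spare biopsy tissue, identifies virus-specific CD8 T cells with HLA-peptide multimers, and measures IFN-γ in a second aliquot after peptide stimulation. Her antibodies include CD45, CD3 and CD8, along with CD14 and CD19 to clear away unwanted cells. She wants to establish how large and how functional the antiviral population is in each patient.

Multimer protocols customarily discard CD14-positive events. In liver, however, these include true CD8 T cells that appear to have taken up the protein from myeloid cells. They are potent cytokine producers and can be about twice as common among hepatitis B-specific cells. Discarding them shrinks both measurements by an amount that depends on the patient.

The investigator should therefore read CD14 in a dedicated channel, with Fc receptors blocked, and dump only CD19. She selects lymphocytes by scatter, followed by strict singlets and live, CD45-positive, dump-negative, CD3-positive, CD8-positive cells. Only then does she divide them by CD14, using a fluorescence-minus-one control. Matching size, CD45 and T-cell receptor staining in the two subsets argues against monocyte doublets.

She reports both subsets and the total response, fp + (1 − f)q, where f is the CD14-positive fraction and p and q are the responding proportions of positive and negative cells. A dump would report only q.

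Estimates of this population vary among laboratories, and in some cohorts it may be small. She should determine f in every biopsy before culture.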